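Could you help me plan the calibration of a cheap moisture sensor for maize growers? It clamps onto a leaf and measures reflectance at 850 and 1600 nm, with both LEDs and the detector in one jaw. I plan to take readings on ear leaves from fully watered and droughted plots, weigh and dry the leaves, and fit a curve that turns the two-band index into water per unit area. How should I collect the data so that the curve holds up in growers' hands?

Decide first which face of the leaf the optical jaw will see. In durum wheat flag leaves, the lower face reads wetter than the upper on 1600 nm indices. The faces may differ in structure or composition, or water may lie unevenly through the leaf. If maize behaves similarly, a grower who turns the clamp over will see a change in moisture that isn't there.

Begin with about 20 leaves from each of your wettest and driest plots. Read both faces and calculate (R850 − R1600)/(R850 + R1600), where R is reflectance. Compare the mean lower-minus-upper difference with the difference between treatments. If it is a meaningful fraction, one curve cannot serve both faces.

Then calibrate on a single recorded face against (fresh mass − dry mass)/area. Fitting the PROSPECT 5 leaf model gets around mixed faces in durum, but two bands are too few for that fit, so your protection has to come from how the clamp is held.

Build the curve on upper-face readings, and print "this jaw on top of the leaf" on the housing.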